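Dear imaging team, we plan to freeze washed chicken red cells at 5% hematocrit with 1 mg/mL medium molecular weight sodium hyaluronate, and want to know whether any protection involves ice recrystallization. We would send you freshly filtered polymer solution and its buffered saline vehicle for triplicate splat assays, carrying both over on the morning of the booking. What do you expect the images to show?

Thank you for the details. We often worry about samples deteriorating in transit, but same-day delivery of fresh solutions removes that concern. What catches our attention is that we would be freezing something different from what you freeze. Removing a component also removes any influence it has on the rest, so a real activity can go unseen.

Your two tubes will probably give very similar grains, but neither contains cells. With sheep red cells at a somewhat higher density, this polymer inhibits recrystallization even though it fails to do so alone. We don't know why, or whether chicken cells act similarly. If they do, our report would steer you away from a mechanism that may be contributing.

Please don't dismiss inhibition until it has been tested with cells present. Along with your two solutions, send washed cells in saline and washed cells with 1 mg/mL polymer, matched at 5% hematocrit, in three independent preparations. Extra pairs at 2% and 8% would help. We will express each polymer sample's grain size relative to its own control. If the cells enable inhibition, their ratio should lie clearly below both one and the cell-free ratio, and we would then check all four groups by sucrose sandwich assay.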